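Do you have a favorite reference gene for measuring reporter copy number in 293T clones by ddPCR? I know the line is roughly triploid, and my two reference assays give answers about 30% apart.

RPP30 is my default, but no locus is reliably three copies in 293T, and individual clones gain and lose chromosomes. Your 30% gap is close to what three versus four copies would give, so both assays may be working perfectly.

I'd run RPP30 and two or three references on other chromosomes, such as AP3B1, EIF2C1 and TERT, on the parental line, a few clones and a known diploid sample such as blood DNA. Duplex them in pairs so loading errors cancel.

- If they agree in diploid DNA but differ in 293T, the difference is real. Assign each its likely integer copy number, and change the software's default of two.
- If they disagree in diploid DNA too, suspect an assay. Run a 55 to 65°C annealing gradient and check that your restriction enzyme doesn't cut either amplicon.
- If the ratios vary among clones, use three references per clone and drop the outlier.

Reporter copies per cell equal the reporter/reference ratio times the reference copy number. A known single-integrant clone makes a handy anchor, reading about 0.33 against a three-copy locus and 0.25 against a four-copy one.

Use about 20 to 50 ng of DNA per well, digested with an enzyme that cuts within the construct but outside the amplicons, because tandem copies otherwise share a droplet and get undercounted.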